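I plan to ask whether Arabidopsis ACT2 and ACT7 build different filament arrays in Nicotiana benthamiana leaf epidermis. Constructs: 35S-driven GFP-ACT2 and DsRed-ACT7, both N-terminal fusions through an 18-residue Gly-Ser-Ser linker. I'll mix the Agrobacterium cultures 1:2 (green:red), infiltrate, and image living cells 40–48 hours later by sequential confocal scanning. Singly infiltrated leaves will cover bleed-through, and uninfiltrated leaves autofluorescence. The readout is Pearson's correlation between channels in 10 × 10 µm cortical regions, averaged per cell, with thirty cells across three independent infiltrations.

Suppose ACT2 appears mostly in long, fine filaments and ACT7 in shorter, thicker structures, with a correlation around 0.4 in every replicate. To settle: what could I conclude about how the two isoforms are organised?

Two-colour localisation with fluorescent fusions works best on proteins whose position is set by a targeting signal or an existing structure. It assumes that the tags report position without creating structures themselves. Actin is a demanding case, because it polymerises and displays many tags along each filament, so any association between tags can become a crosslink.

GFP dimerises only weakly, but DsRed is an obligate tetramer. Each tetramer of DsRed-ACT7 carries four actins, which can enter different filaments and tie them together. The flexible linker relieves steric interference but does not prevent this. To change the interpretation, crosslinking need only bundle or clump enough labelled actin to alter the red pattern. That is likely under 35S expression, even with dilution by endogenous actin, and the larger share of red culture may favour it. Shorter, thicker structures are just what such an artefact would be expected to produce.

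DsRed also matures slowly, so at 40–48 hours the red signal will favour older protein, and immature DsRed can emit green. The single infiltrations should reveal any green contribution, making this a lesser concern. They cannot separate tag from isoform, however, since ACT7 always carries DsRed. Nor can replication, because a tag effect would recur in every leaf.

The result would therefore show only that these two fusion proteins are distributed differently, with partial overlap. DsRed-driven bundling is a likely contributor, and a real isoform difference would remain unestablished. DsRed should be replaced with a monomeric protein such as mScarlet-I, and the pair imaged in both tag orientations. Coexpressing green and red ACT2, and likewise ACT7, would give the correlation expected without any isoform difference. Isoform-specific organisation in this host would be supported if morphology follows the actin through the swap and mixed pairs correlate clearly less than same-isoform pairs.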